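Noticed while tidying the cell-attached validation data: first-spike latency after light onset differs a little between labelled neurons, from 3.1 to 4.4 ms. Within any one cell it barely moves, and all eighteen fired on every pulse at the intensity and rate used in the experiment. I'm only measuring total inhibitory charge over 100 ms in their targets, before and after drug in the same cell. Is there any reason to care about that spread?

No, that spread doesn't matter for your measurement. Latencies of 3.1 to 4.4 ms are normal for direct channelrhodopsin activation, and cells differ slightly because their expression, membrane properties and illumination differ. Stable timing within each cell and a spike on every pulse in all eighteen are what you wanted from the validation.

The 1.3 ms range is tiny beside a 100 ms integration window. It could slightly broaden the rise or lower the peak of the summed current, but it will leave the total charge essentially unchanged. Each target also serves as its own control, so the same fixed timing differences are present before and after the drug.

Start the window at light onset, use the same baseline subtraction in both conditions, and carry on with the analysis. The latency range and the eighteen out of eighteen reliability are worth a sentence in your methods.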